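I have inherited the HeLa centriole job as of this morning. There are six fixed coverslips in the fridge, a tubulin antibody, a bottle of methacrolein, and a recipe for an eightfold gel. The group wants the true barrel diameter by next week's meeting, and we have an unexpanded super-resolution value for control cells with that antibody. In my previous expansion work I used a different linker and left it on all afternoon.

I should anchor for only 7–10 minutes and stay beside the incubator. My afternoon habit would probably overfix the centrioles with this reagent. They would reach something like fivefold while the gel reached eightfold, so my ruler would reassure me and my calculated diameter would be about 40% short.

I will use 0.1% (v/v) methacrolein at 37 °C and set a timer for 8 minutes. The PBS needs to be ready beforehand, since drifting to 20 minutes takes off roughly 15%. When the timer rings, I will pull off the solution and do three 5-minute washes. Cutting it to 3 minutes also gives small rings, and folding it into gelation risks broken tubulin staining, so neither shortcut helps.

The window has not been widely tested, so one control coverslip goes first. I will average about 20 end-on barrels at the same level, divide by our unexpanded value, and see whether I recover the gel factor. If I do not, I will try 3, 7, 10, and 20 minutes before touching denaturation.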